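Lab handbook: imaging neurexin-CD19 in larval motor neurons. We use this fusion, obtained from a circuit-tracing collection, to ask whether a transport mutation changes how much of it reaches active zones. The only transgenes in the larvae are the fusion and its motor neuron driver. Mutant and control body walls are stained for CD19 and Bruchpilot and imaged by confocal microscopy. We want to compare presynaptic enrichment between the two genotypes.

The usual approach is to measure overlap with an active-zone marker, and its flaw appears when that overlap is taken as proof of specific tracing. Well-enriched neurexin ligands can still activate synthetic Notch receptors on non-partners. Tracing therefore calls for testing against known non-partners, starting with synaptobrevin and syndecan fusions. Reports on those anchors are mixed, so anyone tracing should check their own.

These larvae carry no synthetic receptor or reporter, so no cell can be falsely labeled as a partner. We are asking where the protein sits, and staining answers that directly.

1. Stain both genotypes together and image them with identical, nonsaturating settings, so that intensities are comparable.
2. Include driverless larvae to measure antibody background.
3. Outline active zones using Bruchpilot alone, so that CD19 brightness does not bias the selection.
4. Divide background-subtracted mean CD19 intensity at active zones by that on the axon shaft. Report both intensities too, because either can change the ratio.
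5. Average within each larva and compare genotypes, since boutons from one animal are not independent.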